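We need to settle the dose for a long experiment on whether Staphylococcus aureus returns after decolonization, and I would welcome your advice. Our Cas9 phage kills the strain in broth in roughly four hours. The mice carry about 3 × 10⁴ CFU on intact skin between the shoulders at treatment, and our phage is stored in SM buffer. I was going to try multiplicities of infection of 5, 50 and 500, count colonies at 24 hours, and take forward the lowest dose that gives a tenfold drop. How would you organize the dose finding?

Most people would drip the buffer dilutions onto the skin, wait for adsorption, and go higher if nothing happened. That risks a flat curve all the way to 500. The liquid disappears in about 15 minutes, far short of your four hours, and the bacteria probably need to stay hydrated to express Cas9 and the guide. You could wrongly conclude that no practical dose works. Do the titration in hydrogel instead.

1. Qualify the gel. It should be sterile, aqueous and free of antimicrobials, and should leave phage activity and bacterial viability intact.
2. Establish moisture before comparing doses. Watch a few gel-treated mice for at least four hours. If sites dry or get rubbed clean, increase the volume or adopt a non-absorbent cover for all groups.
3. Set particles per site to multiplicity times CFU. Your three levels need 1.5 × 10⁵, 1.5 × 10⁶ and 1.5 × 10⁷ particles. At 10 µL each, the stocks must contain 1.5 × 10⁷, 1.5 × 10⁸ and 1.5 × 10⁹ per mL.
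4. Combine each aliquot gently with about 40 µL of gel close to dosing time. Match these with non-targeting phage and gel alone, as moisture can shift counts independently.
5. Apply by positive-displacement pipette under anesthesia, reaching all the colonized skin. Leave the coating wet and recover the mice individually in a cage without loose bedding.
6. Harvest the skin and any cover. At each dose, subtract the targeting group's mean log₁₀ CFU from the matched non-targeting mean. Your tenfold criterion is a difference of at least 1.

Carry the lowest passing dose forward with the same gel and handling. If none passes, confirm that the sites stayed moist before escalating.

The case for gel rests on little data, all from freshly colonized skin, and it may partly reflect better contact. Running both phages in buffer at the top dose will show how much the vehicle contributes in your model.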